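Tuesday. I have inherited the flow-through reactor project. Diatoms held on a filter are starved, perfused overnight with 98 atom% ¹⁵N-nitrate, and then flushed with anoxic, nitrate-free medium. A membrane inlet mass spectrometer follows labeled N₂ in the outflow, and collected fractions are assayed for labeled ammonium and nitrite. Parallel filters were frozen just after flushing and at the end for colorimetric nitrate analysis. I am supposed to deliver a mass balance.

A color assay cannot tell isotopes apart, but my outflow figures cover only ¹⁵N. To connect them, I need the labeled fraction inside the cells. Flushing cleans the reactor without removing whatever old nitrate outlasted starvation. If that makes up half the store, perfect conversion would look like 50% recovery, and I might wrongly blame the tubing.

So the starting filters come first. I will freeze-thaw at least three, allow for trapped medium, and have both nitrate totals and ¹⁵N-nitrate determined. Labeled over total gives me f.

Next I will integrate flow times excess ¹⁵N concentration for each product, counting two labeled atoms for mass 30 and one for mass 29. My yield is that integral / (f × stored nitrate lost), with error bars that include f.

Will f hold steady? It should with nitrate-free inflow, and the final filters can confirm it if enough nitrate remains. I also want products to track depletion and recovery to stay at or below 100% within error. Only then will I chase leaks.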